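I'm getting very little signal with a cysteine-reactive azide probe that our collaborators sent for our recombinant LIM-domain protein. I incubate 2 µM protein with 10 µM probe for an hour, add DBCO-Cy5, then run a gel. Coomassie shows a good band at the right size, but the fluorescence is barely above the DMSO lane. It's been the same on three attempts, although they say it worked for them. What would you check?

My best bet is that the cysteines aren't available. Most LIM-domain cysteines coordinate zinc and react slowly, so 10 µM probe for an hour may barely label a well-folded sample. Ask your collaborators for the probe's structure and their exact buffer and construct, since EDTA or lower zinc loading could explain their success.

I'd also check these causes, in order:

- Your buffer may be consuming a reagent. DTT, mercaptoethanol and glutathione scavenge the probe, TCEP can reduce its azide, and sodium azide consumes DBCO. Desalt into 50 mM HEPES, 150 mM NaCl, pH 7.5, just before labelling.
- The click step may be limiting. Free probe competes for dye, so desalt again, then use 20 to 50 µM DBCO-Cy5 for an hour. If both lanes are bright, DBCO is probably reacting with thiols, so block with 10 mM iodoacetamide between probe and dye.
- If the probe forms a disulfide, reductants or the protein's own thiols can strip it, so use non-reducing sample buffer. If it's also zinc-activated, like rabeprazole, add N-ethylmaleimide (NEM) with it and label for only ten minutes. NEM caps free thiols, while zinc-bound cysteines largely resist it and still capture the probe. Your protein's tolerance may differ, so compare 0, 1, 10 and 50 mM and use the lowest that works.
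- The probe may have degraded. Try a fresh aliquot in dry DMSO, or check it by LC-MS.

One non-reducing gel should separate these. Run your current conditions, desalted protein, and desalted protein heated at 65 °C for ten minutes in 1% SDS and 5 mM EDTA, then cooled before labelling. Include BSA as a free-thiol positive control, and pair each with a DMSO lane. Run the free dye off and scan before Coomassie staining, which can quench Cy5.

If desalting restores the signal, it was the buffer. If your protein labels only with SDS and EDTA, its cysteines are zinc-bound or buried. If only BSA labels, suspect oxidation, so treat your protein with 5 mM DTT for 30 minutes, desalt and retry. If nothing labels, use intact mass after each step to see which reaction fails, bearing in mind that a selective probe may ignore BSA and unfolded protein.

If you need folded protein labelled with an ordinary irreversible probe, try 50 to 100 µM for two to four hours, but check the fold afterwards, because modifying zinc ligands can eject the metal.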